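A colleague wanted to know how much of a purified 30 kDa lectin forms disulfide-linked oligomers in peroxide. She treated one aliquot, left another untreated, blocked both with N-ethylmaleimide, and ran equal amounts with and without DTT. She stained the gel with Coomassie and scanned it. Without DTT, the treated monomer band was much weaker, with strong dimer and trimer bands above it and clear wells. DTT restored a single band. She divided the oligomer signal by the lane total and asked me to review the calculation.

These bands were detected with Coomassie, which stains protein without needing to recognize an epitope. Her calculation is appropriate.

A fading monomer deserves more suspicion on an immunoblot. There, a reversible oxidative modification may hide monomer from the antibody, so the band can vanish while much of the protein stays in place. The warning sign is that the upper bands gain far less than the monomer loses, and the remedy is to separate first and reduce afterwards on a diagonal gel. Her experiment involves no antibody. Oxidized lectin remaining at 30 kDa would still take up dye, and because the preparation is pure, the upper bands can be assigned to the lectin. A second dimension is unnecessary.

She can finish with ordinary densitometry:

1. Use an evenly destained gel and an unsaturated scan, with a short dilution series to establish that the bands lie in the linear range.
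2. Subtract local background and integrate the monomer, dimer and trimer bands, using consistent boundaries across lanes.
3. Add the signals in each lane. As a routine check on loading and recovery, compare the treated total with the untreated and reduced totals. The clear wells give no sign of material failing to enter.
4. Calculate the oligomer fraction as (dimer + trimer)/(monomer + dimer + trimer). Dye signal follows protein mass approximately, so this is already the fraction of subunits in oligomers and needs no division by two or three.
5. Apply the same formula to the untreated lane, and report both values so that any oligomer present beforehand is visible.
6. Repeat with independently treated aliquots and give the spread.

The collapse of the upper bands with DTT supports calling them disulfide-linked, and blocking thiols before denaturation limits bonds formed during sample handling. She can report her number as the approximate fraction of lectin in disulfide-linked oligomers under these conditions.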